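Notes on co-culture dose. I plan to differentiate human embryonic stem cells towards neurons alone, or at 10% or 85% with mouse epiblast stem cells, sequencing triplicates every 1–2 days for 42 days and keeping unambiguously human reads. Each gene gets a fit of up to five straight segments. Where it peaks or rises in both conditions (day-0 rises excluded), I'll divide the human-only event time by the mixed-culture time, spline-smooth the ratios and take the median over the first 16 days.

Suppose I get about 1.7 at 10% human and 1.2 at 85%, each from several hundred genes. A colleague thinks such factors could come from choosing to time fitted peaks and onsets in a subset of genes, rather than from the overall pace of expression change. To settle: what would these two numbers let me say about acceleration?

Your colleague is right that genes with fitted events are a subset, so the question is whether selecting them could manufacture these factors. A ratio of 1.7 moves a day-12 event to about day 7, several sampling intervals earlier. Breakpoint errors of a day or two would scatter individual ratios, but are unlikely to shift hundreds that far together. Requiring an event in both conditions does not select its direction, and excluding day-0 rises tends to discard the most accelerated genes. Genes without temporal landmarks say little about pace anyway.

Lower human read depth at 10% could also disturb the fits, but it would more readily blur or delay detected rises than advance both rises and peaks. The 1.2 is more sensitive to fitting choices, since it moves day 12 only to day 10.

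You could say that the shared expression programme runs about 1.7 times as fast at 10% human and about 1.2 times at 85% over the first 16 days, consistent with acceleration increasing with the mouse fraction. This does not establish a uniform factor for every gene or for later maturation. Matching time points by whole-profile correlation would answer your colleague without fitted events, and I would expect similar factors.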